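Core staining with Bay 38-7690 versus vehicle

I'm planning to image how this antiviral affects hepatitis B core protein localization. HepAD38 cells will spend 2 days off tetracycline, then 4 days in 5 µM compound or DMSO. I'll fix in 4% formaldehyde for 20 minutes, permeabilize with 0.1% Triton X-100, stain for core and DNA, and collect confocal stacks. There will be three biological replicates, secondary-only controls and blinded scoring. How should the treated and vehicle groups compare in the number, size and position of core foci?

I start from what the compound does. Bay 38-7690 is a heteroaryldihydropyrimidine, which binds between core dimers, accelerates assembly and, at micromolar concentrations, misdirects it into irregular polymers. Two days off tetracycline gets core production going, and four more days supply plenty of new protein to assemble in the presence of drug. Normal capsids are far below confocal resolution and mostly give a diffuse or finely granular stain, whereas large aggregates should stand out.

I do wonder whether clumping could be peculiar to HepAD38, which makes abundant core from an integrated, inducible genome. Assembly depends on concentration, so expression level could affect how large the foci become and how soon they appear. To create the whole difference, though, overexpression would have to supply a behavior that the drug otherwise lacks. This class misassembles even purified core, and the vehicle cells carry the same expression system. I would therefore expect the same direction in infected cells, although the exact counts and sizes may differ.

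Could core instead disappear? These compounds can promote its clearance, and misassembly can hide epitopes from capsid-specific antibodies. Either effect would have to remove nearly all the aggregate signal to reverse the comparison. With continuing synthesis and an antibody that recognizes core regardless of assembly state, I think dimmer diffuse staining is much more likely than an empty image.

I expect vehicle cells to show mostly diffuse or fine-grained core across the cytoplasm and nucleus, with few distinct foci. Treated cells should have more foci that are clearly larger and brighter, very roughly up to a micrometer or more across, and predominantly nuclear, with less diffuse signal around them. The plan should show this as it stands. I would score number, volume and nuclear fraction per cell, setting the exposure on treated samples so that saturation does not inflate the sizes.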